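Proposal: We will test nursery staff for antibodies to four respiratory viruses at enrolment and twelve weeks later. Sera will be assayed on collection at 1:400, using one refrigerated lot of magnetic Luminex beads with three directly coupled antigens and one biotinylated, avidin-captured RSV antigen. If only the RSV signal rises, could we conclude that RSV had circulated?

Review: The age of your reagent advances in step with the interval you want to study. Biological material left unstabilised keeps altering, often without outward sign. When worms are slowly digested to release RNA, the usual amount is recovered but in fragments, probably because nucleases have had time to act.

Your equivalent is antigen spending twelve weeks at 4°C. One might expect ageing only to weaken signals, but on these beads it can also strengthen them, probably through protein instability. Biotinylated antigens are especially susceptible, so three steady neighbours cannot vouch for RSV. You could report infections that never occurred.

Please freeze single-use aliquots at −80°C immediately after coupling and blocking. Both kinds of bead tolerate one freeze-thaw in ordinary storage buffer. Confirm this for your panel after 24 hours with triplicate serum titrations, looking for a coefficient of variation below about 10% between frozen and refrigerated sets. Then put freshly thawed control serum on every plate, and interpret an RSV rise only if that control's RSV signal stays level.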